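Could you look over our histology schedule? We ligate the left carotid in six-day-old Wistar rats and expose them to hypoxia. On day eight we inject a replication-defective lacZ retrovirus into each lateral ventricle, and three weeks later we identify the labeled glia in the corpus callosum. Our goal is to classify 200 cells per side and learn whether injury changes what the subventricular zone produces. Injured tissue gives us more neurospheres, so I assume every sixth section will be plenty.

Your injection falls two days after the insult, when dividing progenitors are depleted. They are the virus's main targets, whereas your extra neurospheres probably reflect rare, resistant stem cells. Expect fewer labeled cells on the left.

First, harvest a few pups 48 hours after injection and calculate R, the left labeled count divided by the right. Evidence for the size of this deficit is limited, so rely on that pilot. Sample about 1/R times as much injured tissue. If R is near one half and every sixth section suffices on the right, take every third on the left. Add hypoxia-only shams to check the right side as a baseline.

At three weeks, remeasure R within the callosum, correcting for the sampling intervals. Score GFAP-positive, GST-pi-positive and indeterminate cells as both counts and fractions. For each fate, the count ratio is R × (left fraction / right fraction), so a doubled share with a halved total means no gain.

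Before claiming a fate switch, assess proliferation at injection and apoptosis afterward, because selective death can also shift the proportions.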